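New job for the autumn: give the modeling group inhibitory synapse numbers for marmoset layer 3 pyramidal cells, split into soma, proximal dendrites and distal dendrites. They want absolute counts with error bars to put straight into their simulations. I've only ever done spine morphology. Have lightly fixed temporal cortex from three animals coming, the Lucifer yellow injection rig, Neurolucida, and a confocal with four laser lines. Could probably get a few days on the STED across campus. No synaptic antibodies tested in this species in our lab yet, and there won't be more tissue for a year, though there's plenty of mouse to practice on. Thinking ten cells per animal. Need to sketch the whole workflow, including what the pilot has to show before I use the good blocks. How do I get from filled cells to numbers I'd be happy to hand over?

I'd count VGAT boutons apposed to GABA-A receptor puncta on filled cells, calibrate each compartment, and multiply densities by reconstructed dendritic length. Don't require gephyrin: in mouse cortex it is undetectable at more somatic than dendritic synapses, which would skew the split your modelers need. Marmoset may differ, so check in the pilot.

Work out the mechanics on mouse, but test antibodies on marmoset offcuts. Put a piece from each animal into EM fixative on arrival. Injectability falls with storage, so fill cells promptly in 250 µm slices, postfix, and bank them in cryoprotectant during the pilot. Resection at 50 µm and stain for Lucifer yellow, VGAT and receptor gamma2 (also try alpha1) for 48 to 72 hours, with gephyrin (start with mAb7a) in the fourth channel.

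Before committing the good material, I'd want the pilot to show:

- Puncta density stays flat through the counting depth.
- Around 85 to 90% of VGAT boutons have a postsynaptic partner, checked separately for somata and dendrites. If gephyrin finds synapses that the receptor misses, accept either.
- Pairing collapses when you rotate one channel by 90 degrees.
- Confocal and STED counts on the same segments give a stable ratio for each compartment.
- You can measure each compartment's detection rate against independently identified synapses, ideally by correlative EM. STED cannot recover unlabeled ones.
- Two blind counters agree within about 10%.

Ten cells per animal is sensible, but fill twice that to allow for rejects. Agree on boundaries with the modelers first, perhaps 50 µm path distance for proximal, keeping apical and basal separate. Reconstruct across sections in Neurolucida, then image with a 1.4 NA objective at about 60 nm pixels and 150 nm steps. Count somata whole where possible, and sample four to six random 20 to 30 µm segments per dendritic compartment, including synapses on spines.

Subtract chance pairings, then divide by each compartment's detection rate. Measure density and length in the same mounted tissue, correcting both for z shrinkage. Truncated dendrites will probably be your biggest bias, so report observed and extrapolated totals separately.

Hand over each animal's mean, the spread between cells, and confidence intervals based on three animals, with detection and truncation uncertainty listed separately. Include total appositions alongside confirmed synapses. If no postsynaptic marker works, count VGAT appositions and calibrate by EM.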